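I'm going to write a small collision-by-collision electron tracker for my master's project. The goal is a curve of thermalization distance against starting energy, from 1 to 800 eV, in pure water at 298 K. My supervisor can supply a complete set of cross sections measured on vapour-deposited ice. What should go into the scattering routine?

Build it around elastic mean free paths derived from liquid water, and draw deflections from the accompanying angular distributions. The cross section is 1/(nλ), with λ the path and n = 33.4 molecules per nm³.

With ice elastic values, slow electrons finish beyond the distances inferred from radiolysis. Forcing agreement through one multiplier leaves your curve's two ends poorly fitted.

Not every lab gets the same outcome, so make the elastic table swappable and plot both versions against photoinjection, radiolysis and high-energy range data. Make liquid your default, retaining ice if it matches all three.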